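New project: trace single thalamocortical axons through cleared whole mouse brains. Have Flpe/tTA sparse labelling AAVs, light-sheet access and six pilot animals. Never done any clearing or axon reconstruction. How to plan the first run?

Use the first run to get one axon traceable from soma to cortex, and spend the six mice in stages. I would use anti-GFP staining with iDISCO+, which is inexpensive and gives a durable signal. First confirm that the light-sheet accepts dibenzyl ether, covers a whole brain and can sample at about 0.5 to 1 µm laterally and 2 µm axially. Overview resolution will not separate fine branches.

Inject three mice bilaterally in one nucleus, such as VPM, with about 100 nl per side. Keep the reporter near 5 × 10^12 genome copies per ml and dilute only the TRE-Flpe, trying driver:reporter genome ratios of 1:10, 1:100, 1:300, 1:1,000, 1:3,000 and 1:10,000 across the six sites. Include the driver-rich end because the leaky Flpe expression that starts labelling depends on cell type as well as lot, so a hippocampal or cortical recipe may not suit thalamus. A constitutive marker of another colour in these pilots will distinguish too little driver from a failed injection. After four weeks, section these brains, count somata and check that cortical terminals are bright. Aim for roughly five to ten neurons, because overlapping arbors defeat tracing. Meanwhile, practise clearing on spare brains, ideally fluorescent ones.

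Inject the remaining three at the best ratio and allow four to six weeks for distal filling. Perfuse thoroughly, postfix overnight in 4% paraformaldehyde and clear one brain before committing the others. Use a methanol-compatible GFP antibody and a far-red secondary, with at least a week in each at 37°C, and budget about a month altogether. Fill tubes completely to limit oxidation. If the centre stains poorly, extend the incubations or use hemispheres, since these projections are essentially ipsilateral.

Take a low-resolution autofluorescence scan for Allen atlas registration, then image the labelled territory at high resolution with 10 to 15% tile overlap. Arrange several terabytes of storage. Stitch in BigStitcher and trace outward from the soma in Vaa3D with TeraFly, allowing days per neuron. Have a second person check branch points and endings, as fading axons easily pass for terminals.

CUBIC is the better choice if your microscope cannot take solvents or native fluorescence is very strong. If fine branches remain unresolved, use confocal imaging of thick serial sections or an fMOST facility.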